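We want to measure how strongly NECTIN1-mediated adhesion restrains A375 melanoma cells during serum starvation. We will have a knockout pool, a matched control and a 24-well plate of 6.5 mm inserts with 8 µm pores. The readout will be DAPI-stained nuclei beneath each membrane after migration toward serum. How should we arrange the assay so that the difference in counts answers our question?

Let the cells settle densely on the membrane before they encounter serum. The need for this follows from what a count contains.

Write the final count as C = B + Np, where B cells crossed before the gradient began, N remained above, and a fraction p of those then crossed. For approximately equal N, the difference between genotypes after subtracting B is:

D = N × (p_knockout − p_control).

The control fraction depends on preparation. In sparse or freshly seeded cultures, it is close to the knockout fraction, so D approaches zero. In dense, settled cultures it is lower, probably because neighbouring controls form adherens junctions, and D becomes positive. Extra replicates cannot recover a difference that the preparation has removed.

We therefore seed 40,000 cells per insert and wait 12 hours without serum. We also omit IGF1 and insulin, which suppress junction formation in this line. Spare inserts taken at that point supply B and let us verify control viability and junctions. We then move the remaining inserts over serum for 6 hours and compare C − B between genotypes.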